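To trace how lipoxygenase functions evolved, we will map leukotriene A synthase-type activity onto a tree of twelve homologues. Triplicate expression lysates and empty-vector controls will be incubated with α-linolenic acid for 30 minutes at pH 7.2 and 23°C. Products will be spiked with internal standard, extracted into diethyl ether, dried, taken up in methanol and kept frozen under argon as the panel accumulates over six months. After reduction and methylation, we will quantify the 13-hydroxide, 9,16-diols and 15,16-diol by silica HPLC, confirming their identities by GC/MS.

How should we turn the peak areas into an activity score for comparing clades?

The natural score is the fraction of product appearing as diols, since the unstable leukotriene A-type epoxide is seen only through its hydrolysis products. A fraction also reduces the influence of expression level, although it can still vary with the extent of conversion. Is water really the only nucleophile this epoxide meets, though? The extracts spend months in methanol, which could convert any survivor into methoxy compounds that a diol count would omit. Whether any survives cannot be worked out on paper, and the analogy with leukotriene A4 suggests none would. Limited experimental evidence indicates that some does, ending up as a 1:1 pair of 9-methoxy-16-hydroxy adducts. How much is unknown, and it may not hold for every homologue.

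Before building the panel, split one active extract between methanol and dry acetonitrile and follow both during storage. A pair of triene peaks that grows only in methanol would indicate surviving epoxide. Identify them by GC/MS, since they share the diols' chromophore.

Convert areas to moles using the internal standard and response factors, and subtract the empty-vector background. Then compare clades on adducts plus hydrolysis diols, divided by total products including the adducts. Describe the methoxy pair as solvent-trapped epoxide, since the enzyme never made those compounds.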